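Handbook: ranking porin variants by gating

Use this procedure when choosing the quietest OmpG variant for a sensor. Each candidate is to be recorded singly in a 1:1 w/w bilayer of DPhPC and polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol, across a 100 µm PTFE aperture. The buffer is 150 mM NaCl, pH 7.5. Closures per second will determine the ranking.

Most people would reach for the hexadecane/silicone pretreatment that seals DPhPC. This hybrid leaks with it, compromising the ranking.

1. Apply one drop of 4% v/v hexadecane in pentane, without silicone, to a clean aperture. This seals the blend, whichever of silicone or insufficient hexadecane explains the mixture's failure.
2. Wait two minutes so the pentane evaporates, then form the bilayer.
3. Check capacitance, since oil plugs also look tight.
4. Count closures only on membranes that started below about 0.1 nS, so that leak does not obscure gating.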